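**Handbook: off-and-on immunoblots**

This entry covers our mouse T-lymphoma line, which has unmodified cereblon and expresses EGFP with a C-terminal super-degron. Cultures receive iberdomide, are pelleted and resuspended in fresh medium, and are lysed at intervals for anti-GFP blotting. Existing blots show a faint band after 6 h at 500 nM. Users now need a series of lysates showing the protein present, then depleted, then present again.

1. **Reduce the dose to 10 nM for 6 h.** This choice matters most. Depletion is almost as fast and leaves roughly 10–15%. After 0.1–1 μM, the protein reappears at 3 h after washout but declines again by 6 h.
2. **Include 1, 3 and 30 nM on the first run.** Carry each through washout, because the point between 10 and 100 nM where relapse begins is unknown.
3. **Rinse and resuspend in drug-free medium.** Wash vehicle cultures identically to control for handling, and keep one culture in drug to show sustained depletion.
4. **Lyse before treatment and at 0, 3, 6 and 24 h after washout.** The 3 h lane alone cannot establish a lasting return.
5. **Quantify unsaturated bands.** Subtract background, divide by the loading control, and divide by the matching vehicle value so that lanes are comparable. After 10 nM, expect around 70% from 3 h through 24 h.
6. **Adopt the lowest adequately depleting dose whose later bands hold.** If they fade, use less drug before adding spins, since a second wash reportedly does not prevent the decline.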